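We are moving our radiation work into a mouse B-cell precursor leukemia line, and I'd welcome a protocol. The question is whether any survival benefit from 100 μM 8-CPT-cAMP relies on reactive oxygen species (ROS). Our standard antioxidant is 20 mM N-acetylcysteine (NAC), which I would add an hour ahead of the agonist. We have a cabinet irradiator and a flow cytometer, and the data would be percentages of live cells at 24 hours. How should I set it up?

Start with ascorbate in place of NAC. In human B-cell precursor leukemia cells, NAC and 8-CPT-cAMP together cause heavy apoptosis with no DNA damage at all. Your mouse line is close enough that I would avoid the pair, because such death would look just like an antioxidant cancelling protection.

1. Establish that the replacement suits your line. Give unirradiated cells vehicle, 100 μM 8-CPT-cAMP, 100 μM ascorbate or both, at matched pH. Measure propidium iodide uptake at 24 hours. The combination is the deciding sample, since a scavenger can be harmless alone and lethal with the agonist. Continue if it causes no extra death. Otherwise, change one component and repeat.

2. Prepare those four treatments in two sets. Borrowing a schedule from human REH cells, incubate 4 × 10⁵ cells/mL with ascorbate for one hour, add the agonist, and give one set 10 Gy 45 minutes later. Leave the other set unirradiated.

3. Measure ROS with CellROX Green two hours after irradiation. Include cells given 25–50 μM hydrogen peroxide for 30 minutes as a positive control. Ascorbate lowers peroxide-induced ROS, but you need to show that it lowers the ROS from your treatment. If it doesn't, choose another scavenger and return to step 1.

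4. Read viability at 24 hours. For each treatment, calculate radiation-specific killing as K = 1 − (irradiated viability / matched unirradiated viability).

5. Calculate protection as 1 − (K with agonist / K without agonist). Do this first without ascorbate, to see how much the agonist protects your line, and then with ascorbate.

6. Compare the two values. If protection persists while ROS falls, report evidence against ROS dependence. If protection and ROS fall together, take that as support for dependence and confirm it with a second scavenger that passes step 1.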